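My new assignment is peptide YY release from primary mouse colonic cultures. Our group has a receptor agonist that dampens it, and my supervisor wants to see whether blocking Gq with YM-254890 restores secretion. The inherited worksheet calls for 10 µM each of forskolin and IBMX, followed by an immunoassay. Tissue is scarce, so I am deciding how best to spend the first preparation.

I should spend it finding a stimulus that YM leaves alone, starting with 300 nM phorbol myristate acetate (PMA). I'll run that and the worksheet's mixture, each with vehicle or YM and no agonist.

My reason comes from GLP-1 secretion in GLUTag cells, where YM spares PMA responses but depresses forskolin/IBMX responses, even down at 100 nM. Whether that extends to peptide YY is uncertain, but it could cancel the very recovery I'm seeking. Once I have an unaffected stimulus under which the agonist still inhibits, I'll test whether YM weakens that inhibition.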